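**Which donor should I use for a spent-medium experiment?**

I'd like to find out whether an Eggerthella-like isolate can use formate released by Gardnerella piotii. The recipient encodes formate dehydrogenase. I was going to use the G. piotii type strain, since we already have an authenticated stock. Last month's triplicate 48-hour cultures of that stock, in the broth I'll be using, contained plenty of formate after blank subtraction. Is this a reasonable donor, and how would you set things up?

**Best answer**

Yes, go ahead with your type strain.

The time to worry is when a strain is chosen for its status and nobody knows whether it performs the reaction of interest. The G. vaginalis type strain, ATCC 14018, is the cautionary example. Its pyruvate formate-lyase gene is interrupted by a stop codon, and it gives no detectable formate, whereas UPII 315-A of the same species does. You have already measured formate from your exact stock in your own broth, so there is no reason to screen genomes or find another donor.

I would run it this way.

1. Grow the donor anaerobically for about 48 hours under last month's conditions, with uninoculated broth alongside.
2. Pellet the cells and filter-sterilize the supernatant. Record its starting formate concentration and pH, and keep it anaerobic.
3. Divide it into replicate tubes. Add the recipient to half and mock-inoculate the others, so that changes during incubation alone are accounted for. Your recipient is a sensible choice because it encodes a consuming enzyme, and many vaginal isolates do not use formate.
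4. Incubate both sets together, allowing about five days for a slow grower.
5. Measure formate and pH again. Consumption is the final formate concentration in the mock tubes minus that in the inoculated tubes.
6. Test for a growth benefit separately by comparing viable counts in medium with and without 20 mM formate. Disappearance of a compound does not by itself show that the recipient grows better on it.

Name both strains when you report the work. One donor can establish that the exchange is possible in culture, although estimating a typical yield for the species would take more isolates. Avoid treating your broth concentrations as those in the host, since formate is rarely detectable in vaginal lavage.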